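Does a competitor change only the binding it is meant to block? Excess unlabelled antibody fragment is used to displace a labelled one from its receptor. Yet when the labelled fragment carries a cell-penetrating peptide, binding can fall on receptor-negative cells too, possibly because nonspecific contacts are displaced. The supposedly fixed background moves with the treatment.

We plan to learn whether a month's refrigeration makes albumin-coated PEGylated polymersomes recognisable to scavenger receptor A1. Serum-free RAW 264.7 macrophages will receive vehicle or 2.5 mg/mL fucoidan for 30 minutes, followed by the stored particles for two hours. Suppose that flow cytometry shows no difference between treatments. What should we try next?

This comparison also trusts a competitor to leave the background alone, and any shift there gets charged to the receptor. Fucoidan corresponds to the unlabelled fragment, but its error runs the other way. At this dose, without serum, it increases these cells' uptake of bare polymersomes across surface chemistries, by an unknown mechanism. A flat result could conceal blockade, and a recognisable coat would be declared inert.

Next, measure that background response by omitting the protein. Test equally aged bare and coated particles, each with and without fucoidan, on washed cells. Subtract cell-only fluorescence and divide the fucoidan median by the vehicle median within each replicate. Test the coating-by-fucoidan interaction on log fluorescence. If bare uptake rises while coated uptake stays level, treat blockade as possibly hidden and follow up with receptor knockdown.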